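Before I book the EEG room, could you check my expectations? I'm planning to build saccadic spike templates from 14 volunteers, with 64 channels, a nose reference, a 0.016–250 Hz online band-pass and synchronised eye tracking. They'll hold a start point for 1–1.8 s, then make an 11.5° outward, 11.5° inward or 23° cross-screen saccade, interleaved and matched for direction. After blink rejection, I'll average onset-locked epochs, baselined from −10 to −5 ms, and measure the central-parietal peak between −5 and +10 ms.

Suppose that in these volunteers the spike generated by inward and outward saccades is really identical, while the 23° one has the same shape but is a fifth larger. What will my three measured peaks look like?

The spike begins as a burst of extraocular muscle activity and spreads passively through the head, appearing negative near the eyes and positive over the parietal scalp. The nose reference picks up some of the negativity, which enlarges the parietal peak, while the 250 Hz cutoff rounds it slightly. These steps are linear, so spikes with the same shape and distribution keep their proportions.

Averaging loses some height through jitter in the detected onset. This would distort the comparison if timing differed between conditions by an appreciable part of the spike's width, but 11.5° and 23° saccades both start abruptly and should be detected similarly. Baselining may remove a little more, because −10 to −5 ms can include the foot of the spike. With a shared time course, however, each condition loses the same fraction. If the baseline held a tenth of the peak, heights of 1, 1 and 1.2 would become 0.9, 0.9 and 1.08, leaving the ratio intact. Such a close baseline also removes nearly all of any slow preparatory activity and the standing offset from gaze position.

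The measurement window could also admit the corneoretinal potential as the eyes rotate. That signal eventually differs greatly between these movements, but the spike peaks around onset, when the eyes have turned roughly a degree or less. Horizontal rotation also produces a mainly left–right field, which largely cancels at midline electrodes and the nose. The remainder from an eccentric start is roughly a microvolt or less, against a spike of perhaps 10–30 µV, so it could nudge the values but is unlikely to change the pattern.

The inward and outward peaks should therefore be positive and essentially equal, with the 23° peak about a fifth larger, giving approximately 1 : 1 : 1.2. Their absolute heights may be somewhat reduced by smoothing and baselining.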